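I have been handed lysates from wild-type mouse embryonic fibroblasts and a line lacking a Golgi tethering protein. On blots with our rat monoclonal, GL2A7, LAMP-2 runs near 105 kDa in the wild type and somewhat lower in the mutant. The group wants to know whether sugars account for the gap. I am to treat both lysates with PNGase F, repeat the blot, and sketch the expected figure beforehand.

My first impulse is to draw two sharp bands at the core mass, but that assumes the antibody still binds. GL2A7 has been reported to lose its LAMP-2 signal after PNGase F, so I should draw two blank digested lanes. Its epitope might need a glycan, or might be spoiled when the enzyme converts glycosylated asparagine to aspartate. The cause is untested and results are mixed between labs, so I will check this on our lysates.

What this job needs most, then, is an antibody validated on deglycosylated mouse LAMP-2. I will look for one against the unglycosylated cytoplasmic tail and make sure it recognizes an isoform these cells express.

For that antibody I can predict a size. About 390 mature residues at 0.11 kDa each gives 43 kDa. O-glycans will remain, so I will pencil in 40-50 kDa.

I will split each lysate, denature and incubate both halves identically, and give only one half enzyme. These pairs go side by side on replicate blots for the new antibody and GL2A7. I will also probe the same reactions for LAMP-1 with C54H11, which has detected its target after digestion.

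If GL2A7 sees only the mock while LAMP-1 is strong and shifted, I will suspect lost recognition, and a band with the tail antibody will confirm it. If the mock vanishes too, I will look into handling or proteolysis. I cannot take disappearance as proof that digestion finished.

Then I can answer the question. If the wild-type and mutant bands converge with the new antibody, their N-glycosylation differs. Two empty lanes would tell me nothing about convergence or abundance.

Should we be stuck with GL2A7, I can try Endo H, for which signal loss has not been reported. It spares complex glycans, so a larger shift in the mutant would suggest less Golgi processing, though I would not learn the mature protein's core mass.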